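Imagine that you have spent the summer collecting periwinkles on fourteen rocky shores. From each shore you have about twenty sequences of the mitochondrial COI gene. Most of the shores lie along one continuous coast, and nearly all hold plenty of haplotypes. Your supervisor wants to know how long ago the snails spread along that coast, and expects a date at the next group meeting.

You count the differences between every pair of sequences and draw a histogram, the mismatch distribution. Arlequin fits a spatial expansion curve to it and returns τ, an age in mutational units. Now, what shapes can that curve take? It can have a spike at zero, from close local relatives, and one hump. Give it two humps and it usually settles on the bigger, often with a perfectly acceptable P value. One shore looks young and its neighbour ancient, although they share a past.

So draw the fitted curve over the data for each variable shore with ten or more sequences. Which hump did τ choose? Next, combine shores that no major barrier divides, differentiated or not, to reveal humps that chance has erased locally. Because combining structured populations can itself make humps, look for them again in individual shores.

With one consistent, well-fitted hump, keep τ and its bootstrap interval. With two recurring humps, or two camps of τ values, resist averaging. The average may date a time when nothing happened.

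Instead, simulate both a single and a double expansion. SPLATCHE will serve, though the double case may require modification. Try 50 × 50 demes, a carrying capacity of 50, migration of 0.1 and growth of 0.2, then adapt them to snails. For the second wave, move about 50 founders from the filled grid into an empty one. Let your humps set the times, and sample as you did in the field.

Run 1,000 replicates of each history. Compare your data with their mean and 95% envelope, and see whether single runs reproduce the disagreement among shores. Don't demand significant neutrality tests, because double expansions can leave them unremarkable.

Finally, multiply each supported mode by the generation time in years, and divide by twice the product of sequence length and per-site, per-generation mutation rate. Quote ranges over shores and rates. The evidence for this approach is thin, and old lineages meeting again can mimic it, so map your haplotype groups and check nuclear genes.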